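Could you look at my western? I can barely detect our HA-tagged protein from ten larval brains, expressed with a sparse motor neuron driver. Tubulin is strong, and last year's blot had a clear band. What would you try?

My best bet is that you are near the detection limit, because a few expressing cells are diluted by the whole brain. Strong tubulin shows that loading and transfer broadly worked, but says little about HA sensitivity. I can't see the blot here, so check whether last year's used a broader driver or more tissue. If conditions were identical, suspect the anti-HA antibody or ECL first, then the flies.

The quickest test is one gel with your sample, a driver-only negative, a known HA-positive lysate and, if available, the same construct driven by elav-Gal4 or OK371. A weak HA control points to detection, so replace the antibody, secondary and substrate. A strong pan-neuronal or OK371 band with a faint sparse one points to dilution or a weak driver. If only the HA control works, suspect the UAS stock or extraction.

For the next attempt, dissect 20 to 30 nervous systems in cold PBS, keeping the ventral cords and trimming off the lobes and discs. Homogenize directly in about 25 µl of sample buffer to limit degradation, heat, spin and load it all. Use 70°C for ten minutes, or 37°C for thirty for a multipass membrane protein, which can aggregate when boiled. Incubate with fresh anti-HA, such as rat 3F10 at 1:1,000, overnight at 4°C, and use a high-sensitivity substrate. Cut off the tubulin region or probe it afterward so that it doesn't dominate the exposure.

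Meanwhile, stain a few cords for HA. Bright cells mean the protein is there and the blot needs more sensitivity. Dim or missing cells mean you should check the genotypes and whether the driver is still active at that age. Raising larvae at 29°C or using two driver copies should help.

If the band remains marginal, enrich from 50 to 100 cords on anti-HA beads with protease inhibitors, or use the broader driver if you only need to confirm the protein's size.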